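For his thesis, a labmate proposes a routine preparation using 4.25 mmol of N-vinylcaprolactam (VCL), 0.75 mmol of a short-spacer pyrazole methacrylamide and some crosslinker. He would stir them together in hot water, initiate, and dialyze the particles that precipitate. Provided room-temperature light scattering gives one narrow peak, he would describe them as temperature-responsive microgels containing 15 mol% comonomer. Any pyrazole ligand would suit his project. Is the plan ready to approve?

The plan needs a composition measurement. With VCL under these batch conditions, short-spacer pyrazole methacrylamides overshoot their feed, reaching about twice the target. At his loading, the worst outcome is a particle made wholly of comonomer, which has no temperature response but still gives a narrow size peak. Comparing radii at 20 and 50 °C would expose that extreme while missing partial enrichment.

He should dry and weigh some dialyzed product and run proton NMR in deuterated chloroform, spiked with a known amount of benzyl benzoate. Missing poly(VCL) signals indicate exclusion. From a well-separated comonomer peak, he obtains n = n_standard × (I/H)/(I_standard/H_standard), where I/H is integral per proton. Neglecting crosslinker, a sample of m grams contains v = (m − nM)/139.2 moles of VCL, M being the comonomer's molar mass.

If n/(n + v) is about 0.15, he can keep the recipe. Otherwise, later addition or a leaner feed would be only a partial cure. Since any ligand will do, he should remake an enriched batch with BPMA-L, a long-spacer methacrylate that stays on target from 5 to 15 mol%.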